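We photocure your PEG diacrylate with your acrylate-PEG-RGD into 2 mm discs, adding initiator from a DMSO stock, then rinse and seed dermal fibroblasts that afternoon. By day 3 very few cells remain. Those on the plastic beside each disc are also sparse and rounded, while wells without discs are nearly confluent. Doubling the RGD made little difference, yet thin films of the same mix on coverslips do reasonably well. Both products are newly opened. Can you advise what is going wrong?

The discs are most likely leaching something toxic. Poor adhesion would not harm cells on the surrounding plastic, and a 2 mm disc holds much more residue than a thin film and releases it far more slowly. These are the likely sources, in order:

1. Residual initiator, its byproducts and unreacted acrylate will survive a brief rinse. Wash the discs for 48 to 72 hours in at least 50 volumes of sterile PBS with gentle rocking, changing it twice daily, then soak overnight in complete medium.

2. Incomplete curing leaves extra free acrylate, particularly if the underside is soft or tacky. Check the lamp's output and wavelength, cure from both sides, and reduce the thickness to 0.5 to 1 mm if possible. Halving it also cuts washing time about fourfold. For Irgacure 2959, a reasonable start is 0.05 to 0.1% w/v with 365 nm light at 10 mW/cm² for 10 minutes.

3. DMSO may contribute if your stock is dilute. Aim for 0.1% or less in the culture medium, which the washing should achieve, or switch to water-soluble LAP at about 0.05% w/v.

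To confirm this, incubate one freshly rinsed disc and one fully washed disc separately in your usual volume of medium for 24 hours. Transfer each medium to healthy fibroblasts on plastic, alongside medium incubated without a disc and a control with the most DMSO one disc could release. Check them at 24 and 48 hours.

If only the fresh disc's medium harms them, washing is enough. If the DMSO control does too, reduce the solvent. If the washed disc's medium is still toxic, improve the cure and cast thinner.

Return to your original RGD concentration for now. Should cells recover on the plastic but remain sparse on the gel, try 2 to 5 mM RGD, and seed in a small drop for an hour or two before topping up so they cannot roll off.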